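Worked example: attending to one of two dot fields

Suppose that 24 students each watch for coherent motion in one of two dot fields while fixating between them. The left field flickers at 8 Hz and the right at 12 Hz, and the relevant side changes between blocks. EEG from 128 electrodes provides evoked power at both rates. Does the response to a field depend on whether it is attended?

Consider the left field. Its 8 Hz response will probably be greatest over the right posterior scalp, so averaging conditions and selecting the best electrodes leads there. Attention, however, may change the weaker response over the left scalp while barely affecting the peak. This ipsilateral pattern has only limited support, and gain at the peak also occurs, so neither hemisphere should be excluded.

Apply a cluster-based permutation test to all 128 sites. Subtract each student's attend-right map from their attend-left map and obtain paired t-values. Group neighbouring sites that pass p < .05 in the same direction, allowing groups to cross the midline, and score each by its summed t. Recalculate after each of 1,000 or more random sign reversals of students' whole maps, noting the highest absolute score. Do likewise at 12 Hz with the subtraction reversed. Given two tags, observed absolute scores must surpass the 97.5th percentile.

Finally, examine nearby frequencies. Spontaneous alpha is stronger ipsilateral to the attended side, whereas an effect driven by the dots should form a narrow peak at the tag.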